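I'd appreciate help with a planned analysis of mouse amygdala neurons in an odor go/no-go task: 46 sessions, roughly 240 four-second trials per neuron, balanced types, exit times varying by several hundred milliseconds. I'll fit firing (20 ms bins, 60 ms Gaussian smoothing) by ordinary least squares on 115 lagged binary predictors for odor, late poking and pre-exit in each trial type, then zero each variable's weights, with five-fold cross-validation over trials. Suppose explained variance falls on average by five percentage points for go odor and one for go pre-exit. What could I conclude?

If this ranking proved wrong, unregularized fitting would be one suspect. Each neuron, however, supplies about 48,000 bins, or roughly several thousand independent observations after smoothing, for 115 weights. Overfitting should be modest, and holding out whole trials prevents smoothed noise from leaking into the test data. Noise weights tend to harm held-out predictions, so they would not manufacture a five-point contribution.

A fault that cross-validation could miss is shared credit between overlapping predictors. Zeroing weights without refitting measures the model's reliance on a variable, which can exceed its unique contribution. Reversing a fivefold difference would require substantial confusion between odor-locked and exit-locked activity. Here, exit times vary by several hundred milliseconds, well beyond the 60 ms smoothing, so the two alignments should be separable. Overlap matters more for the division between late poking and pre-exit.

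The straightforward reading therefore stands: averaged across these neurons, activity locked to the go odor accounts for substantially more predictable firing than activity locked to the coming exit, by about five points against one in this model. Those values are not additive shares of variance, and they neither exclude a smaller exit-related signal nor distinguish odor identity from its learned value.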